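A quick reading of subtractive hybridization suggests that a longer first annealing must give a better library of sample-specific sequences. Enrichment does improve, but the single strands needed for the second annealing get used up, and there may be nothing to amplify.

Spinning blood also has a best setting. Moderate spins remove platelets that inflate readings of the lipid sphingosine 1-phosphate, while long, hard spins raise them slightly again, possibly by squeezing red cells. In both procedures, extra effort eventually undoes some of the benefit.

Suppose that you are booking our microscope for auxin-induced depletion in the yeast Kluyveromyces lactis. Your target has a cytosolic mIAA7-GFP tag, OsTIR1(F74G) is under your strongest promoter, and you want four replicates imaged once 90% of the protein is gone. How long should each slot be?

Receptor expression is your annealing time or spin force, and it too is at an extreme. If it overshoots, slots booked on the assumption of fastest depletion will all end with too much target present.

That is unconfirmed in your species. In Saccharomyces cerevisiae, though, the very strong TDH3 promoter can give poorer depletion and more untreated loss than moderate ADH1, which clears about 90% of many fairly abundant targets in 30 minutes. Before booking, compare weak, moderate and strong promoters at 0.5 µM adamantyl-auxin over two hours, including a receptor-free tagged strain. Choose the best depletion with tolerable untreated loss, and set your slots from that curve.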